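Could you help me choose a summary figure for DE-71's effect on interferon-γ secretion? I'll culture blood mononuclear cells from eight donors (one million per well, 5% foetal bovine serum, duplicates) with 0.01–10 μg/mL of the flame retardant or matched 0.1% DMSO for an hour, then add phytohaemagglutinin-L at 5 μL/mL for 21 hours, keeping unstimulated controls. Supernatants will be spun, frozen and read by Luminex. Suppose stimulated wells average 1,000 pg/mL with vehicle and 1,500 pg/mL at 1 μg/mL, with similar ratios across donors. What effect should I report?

I'll trace the interferon-γ from the cell to the final number. It starts in T cells and NK cells, which make it after stimulation and export it promptly. Could DE-71 rupture those cells and release enough to mimic extra secretion? They would have to hold a spare 500 pg/mL, half of what the controls accumulate in 21 hours. Resting lymphocytes store very little interferon-γ, and early killing would reduce production. Damage is therefore an unlikely explanation for a consistent rise at 1 μg/mL, although I'd want a viability reading before interpreting any fall at 10 μg/mL.

Once the cytokine is in the medium, a little is taken up by receptors or sticks to plastic. Spinning leaves the intracellular fraction behind, which is appropriate for measuring secretion, and freezing may cost a little more. To create this difference, vehicle samples would have to lose a third more of their cytokine than treated ones. With the same serum, DMSO and handling, I'd expect proportional losses to cancel. The Luminex readings should then preserve the ratio, provided they lie within the standard curve.

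Finally, I ask how much of the total was secreted without phytohaemagglutinin. Unstimulated interferon-γ is usually tiny beside 1,000 pg/mL. Even a rough allowance of 20 pg/mL in both conditions would only move the ratio from 1.50 to 1.51, and the unstimulated wells will show the actual amount.

I would report that 1 μg/mL DE-71 increased phytohaemagglutinin-stimulated interferon-γ secretion about 1.5-fold, or 50%, over matched vehicle. I'd average the duplicates, calculate each donor's treated-to-vehicle ratio, and give the geometric mean of the eight ratios with its 95% confidence interval. Alongside it I'd quote the means of 1,000 and 1,500 pg/mL and plot the donor ratios across all doses.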